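An assay that depends on one local feature reports absence whenever its target turns up without that feature.

Software identifying RNA-linked peptides by mass searches a list of expected RNA remnants. If the list allows one phosphate per nucleotide, it can miss the largest class, which carries two, possibly because longer remnants break down.

Likewise, PCR primers based on a reference strain of Mycoplasma bovirhinis, a cattle bacterium, pass over a divergent version of the gene parC. The sequence obtained looks normal even when the unread version carries a mutation associated with poor antibiotic susceptibility.

**Exercise**

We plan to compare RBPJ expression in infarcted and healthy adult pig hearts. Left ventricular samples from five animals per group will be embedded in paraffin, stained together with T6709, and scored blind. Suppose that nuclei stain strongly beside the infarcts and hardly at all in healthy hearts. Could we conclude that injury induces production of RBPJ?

**Solution**

A single clone sets the limits of what is seen here, as the list and primers did above. If injury converts existing protein into a recognisable state, healthy tissue will read too low, and conversion will pass for new synthesis. The conclusion therefore doesn't follow.

In mouse heart, T6709 seems to mark Notch activation: it can be nearly negative at rest and strong after injury, while total RBPJ changes little. The molecular reason is unsettled, findings vary between laboratories, and pig needs its own test.

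Stain adjacent sections for total RBPJ, for example with Cell Signaling's rabbit D10A4, after confirming that it works in pig. Begin with pH 9 retrieval and a 1:300 dilution. Similar nuclear staining in both groups would indicate that RBPJ was present all along.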